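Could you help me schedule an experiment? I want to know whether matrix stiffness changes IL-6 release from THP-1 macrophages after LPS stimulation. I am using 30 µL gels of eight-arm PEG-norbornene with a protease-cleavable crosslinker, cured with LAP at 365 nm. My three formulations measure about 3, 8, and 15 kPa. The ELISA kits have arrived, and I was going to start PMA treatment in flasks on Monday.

Differentiating in flasks and then embedding is the usual route because it gives every gel the same starting population, but those macrophages can die under curing conditions that monocytes tolerate. Please cast on Monday instead, and add PMA afterward.

Mix untreated monocytes into each precursor at 5 million cells/mL and cure for two minutes at 10 mW/cm². Give each gel 500 µL of RPMI with 10% serum and 200 nM PMA for 72 hours, leaving some untreated as controls. Wash at least twice and switch to PMA-free medium before adding LPS.

At every stiffness, count live and dead cells on days 1, 3, and 7. Also release cells with collagenase and confirm by flow cytometry that CD11b and CD68 resemble those of macrophages made on plastic. Express IL-6 per viable cell. Otherwise, unequal survival or maturation could pass for a stiffness effect.

Support for this order comes from one soft formulation, and other groups report mixed results, so pilot both orders before committing, especially in your two stiffer gels.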